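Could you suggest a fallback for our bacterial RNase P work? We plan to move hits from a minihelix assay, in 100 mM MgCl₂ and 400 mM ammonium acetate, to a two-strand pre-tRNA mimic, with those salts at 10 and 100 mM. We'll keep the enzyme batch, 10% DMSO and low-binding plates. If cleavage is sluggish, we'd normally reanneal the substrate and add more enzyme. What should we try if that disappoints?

Both fixes leave your most concentrated additive untouched. When a supporting ingredient swamps the reactants, its small side effects can become the main brake, and keeping it constant hides that. Bacillus cultures, for instance, can make far less lipopeptide in strong MES buffer, possibly because of MES or something contaminating it, while the experimenter blames low pH.

Your equivalent is DMSO, and you could end up discarding perfectly good RNA and enzyme on its account.

Solvent tolerance depends on enzyme, substrate and buffer together. RNase P that works in 30% DMSO with a minihelix in high magnesium and salt can be limited to about 2% in your new conditions, so expect 10% to inhibit. I'd run 0, 0.5, 1, 2, 5 and 10% first, accepting only levels that leave the initial rate near the solvent-free value. At 1%, a 10 mM stock delivers just 100 µM. For higher doses, concentrate it or dissolve fresh solid in PEG 200, verifying solubility and testing PEG up to 10% in the same way.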